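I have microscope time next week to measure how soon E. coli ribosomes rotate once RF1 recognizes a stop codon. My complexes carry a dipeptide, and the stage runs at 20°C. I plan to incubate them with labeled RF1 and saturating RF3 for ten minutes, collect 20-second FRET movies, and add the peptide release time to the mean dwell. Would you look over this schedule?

Start filming before you deliver RF1. Your incubation would hide the slowest event, an RF3-independent activation that precedes the first rotation and takes around 30 s at 20°C. You would see only rebinding to activated ribosomes, and adding half a second for release would leave you about tenfold low or worse.

Extend the movies to six minutes at 10 frames per second, aiming for dye lifetimes near 300 s. Report first bindings separately from later ones. Keep the stage temperature steady, because by 30°C activation lasts less than a second.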